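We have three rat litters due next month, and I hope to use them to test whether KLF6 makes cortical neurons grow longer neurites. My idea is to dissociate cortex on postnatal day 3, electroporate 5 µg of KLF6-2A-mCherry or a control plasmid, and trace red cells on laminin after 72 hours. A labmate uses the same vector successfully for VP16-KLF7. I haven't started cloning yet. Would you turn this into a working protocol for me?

Take KLF6 out of the 2A design and express it untagged, with the fluorescent marker on another plasmid. Your labmate's success does not carry over to KLF6, which can lose something like two thirds of its effect when followed by 2A-mCherry. What remains may be indistinguishable from control.

1. Build a CMV plasmid containing wildtype KLF6 and its natural stop codon. You do not need VP16.
2. Build the control by inserting EBFP into that same backbone.
3. For each electroporation, combine 4 µg of KLF6 or EBFP plasmid with 1 µg of EGFP plasmid. A few green cells will lack the test plasmid, but they should shrink the effect by less than a tenth, which is a much smaller price.
4. Move the dissection to about day 7. Day 3 neurons already grow well, and the benefit of KLF6 is harder to see in them.
5. Fix at 72 hours as you intended. Stain for βIII-tubulin, and stain spare coverslips for KLF6 to make sure it is elevated in green neurons. Change the plasmid ratio if many lack it.
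6. Trace the tubulin signal of 200 or more green neurons for each condition.
7. Average the lengths within each culture, and compare KLF6 with EBFP using your three litters as the replicates.

Nobody knows why the linked form is weaker. The 2A peptide leaves about 20 residues on KLF6, but incomplete separation or lower expression could also be responsible. Red fluorescence and a clean blot therefore offer no assurance of full function.

Support for the size of the loss is slim, and it does not cover IRES or reporter-first vectors. If you later want any linked version, add it as a third arm. Work out (linked − control)/(untagged − control) from the mean lengths, and switch only if it comes out close to one.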